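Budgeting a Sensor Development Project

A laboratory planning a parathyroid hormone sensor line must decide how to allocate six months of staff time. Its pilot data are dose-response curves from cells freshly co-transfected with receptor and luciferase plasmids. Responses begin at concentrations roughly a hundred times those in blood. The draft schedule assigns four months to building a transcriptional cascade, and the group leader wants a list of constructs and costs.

Those four months may be unnecessary. Transient co-transfection can inflate EC50 more than a hundredfold, and adjusting plasmid amounts cannot be relied on to correct it. Budget first for integrating the receptor with a selectable transposon and about ten days of selection. Then measure a complete dose-response curve in the pool, with the same reporter and a transient control. Release funds for the cascade only if stable cells cannot give graded signals at blood concentrations, three standard deviations above vehicle. The improvement is sparsely documented, so it must be measured for each sensor.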